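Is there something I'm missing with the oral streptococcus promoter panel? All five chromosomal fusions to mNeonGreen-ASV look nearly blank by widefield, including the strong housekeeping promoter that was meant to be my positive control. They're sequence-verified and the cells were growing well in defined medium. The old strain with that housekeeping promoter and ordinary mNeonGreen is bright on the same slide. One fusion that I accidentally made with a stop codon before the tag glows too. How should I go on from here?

The ASV tag is most likely clearing mNeonGreen too quickly. Though mild in E. coli, it can leave single-copy mNeonGreen almost invisible in S. pyogenes, and your glowing stop codon clone points straight at the tag.

- If you only need promoter strength or activation, rebuild the panel untagged.
- If you need shutoff kinetics, try your species' own full ssrA tag with its last three residues changed to LDD. Often considered stable, LDD keeps S. pyogenes visible yet gives a half-life of roughly three hours, enough to follow shutoff over hours but not minutes. Your species may differ, so test it on the housekeeping promoter first, alongside other altered or shortened tags. Keep the mildest that is visible and fades enough after chloramphenicol compared with untagged, checking your weakest promoter before rebuilding everything.
- To confirm degradation, move one fusion into a clpX or clpP mutant, if available, where fluorescence should return.

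Longer exposures and 2 × 2 binning may rescue faint signal, judged against nonfluorescent cells. If no tag suits, use untagged reporters and calculate production rates corrected for growth, or measure shutoff by RT-qPCR.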